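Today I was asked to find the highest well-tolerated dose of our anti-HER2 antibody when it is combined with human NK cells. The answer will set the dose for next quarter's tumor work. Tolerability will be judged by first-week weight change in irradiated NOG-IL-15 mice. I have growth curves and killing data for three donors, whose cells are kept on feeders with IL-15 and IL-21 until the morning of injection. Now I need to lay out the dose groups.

Weight can only tell me about the antibody if the cells themselves are tolerated. Straight from expansion, they may cause a drop in the first day or two, with IFN-γ release, and the severity varies by donor. I could end up rejecting a perfectly usable dose. An NK-only group would expose that problem but would not prevent it, and neither would rinsing the harvest.

I will therefore add a rest. After expansion, I will wash the cells and hold them for 48 hours at a million per mL in RPMI with 10% serum, leaving cytokines out of every feed. I need spare cells for attrition. CD69 should decline while viability, NKp46, NKG2D and especially CD16 stay level. Antibody-dependent killing appears to survive this treatment.

Reliability across donors is unproven, so each gets an irradiated-mouse pilot with daily weighing and approved humane endpoints. I want steady weight, minimal plasma human IFN-γ and NK persistence at three weeks. Failing that, I will rest for four days or replace the donor. Only then will I escalate the antibody, alongside untreated, NK-only and antibody-only controls.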